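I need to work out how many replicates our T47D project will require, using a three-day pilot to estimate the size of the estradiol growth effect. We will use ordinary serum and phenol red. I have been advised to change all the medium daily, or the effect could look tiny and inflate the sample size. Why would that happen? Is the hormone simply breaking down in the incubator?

Decay is not the reason, and topping up estradiol does not help. The cells release something into unchanged medium that raises baseline growth and shrinks the extra growth from estradiol. The factor is unidentified, and may either inhibit estrogen signaling or already drive the same ER-dependent growth. Removing the old medium works either way, so I need not read a flat pilot as saturation by serum estrogen. I will completely replace medium and treatment daily, vehicle wells included, in both pilot and main experiment, and calculate replicates from that pilot's effect and variance.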